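The Pitx3-eGFP reporter is meant to make mouse dopamine neurons fluoresce so that they can be collected. It also labels neighbours with little or no dopamine machinery, and their transcripts end up in the pooled profile under the wrong name.

Likewise, Trpv1-Cre is meant to give genetic access to pain and temperature neurons, but its embryonic activity also catches some neurons that sense the position of back muscles. Each tool reaches cells that its usual description leaves out.

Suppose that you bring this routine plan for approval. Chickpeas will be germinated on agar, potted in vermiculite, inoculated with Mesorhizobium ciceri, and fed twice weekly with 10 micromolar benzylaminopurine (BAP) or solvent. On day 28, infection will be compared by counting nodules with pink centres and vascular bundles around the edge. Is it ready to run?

The plan defines its target by a familiar signature in an unfamiliar condition, and so will include anything else with that signature. Colour and vasculature act as the reporter, while cytokinin-induced pseudonodules are the unintended neurons. The BAP group is likely to be overcounted, perhaps enough to suggest that the hormone promotes infection.

Mature chickpea pseudonodules can meet both criteria without containing rhizobia, so revise the scoring before you sow.

1. Add uninoculated BAP plants as a negative reference and uninoculated solvent plants to detect contamination. Inoculated solvent plants provide the positive reference.
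2. Cut 100 micrometre sections through the middle of every structure, including pink ones.
3. Stain with 0.05% toluidine blue at pH 4.4, setting the time on the references.
4. Record large central cells with dark purple contents as infection. Record a structure as uninfected when several sections contain only smaller cells with unstained interiors.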